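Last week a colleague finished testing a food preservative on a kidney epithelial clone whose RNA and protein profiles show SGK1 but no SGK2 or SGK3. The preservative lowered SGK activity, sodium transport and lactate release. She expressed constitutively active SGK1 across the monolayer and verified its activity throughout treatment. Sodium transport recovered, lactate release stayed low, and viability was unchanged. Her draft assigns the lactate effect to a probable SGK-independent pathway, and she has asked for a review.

Her conclusion is sound. Had the preservative inhibited several SGK isoforms in these cells, lactate release might have depended on one she had not replaced. We would then ask her to silence each and examine their shared upstream regulator. Her profiles show that SGK1 is the only one present, however, so her construct restores all the relevant family activity.

She should keep sodium transport under SGK1, draw lactate release on its own branch, and limit the claim to this clone. She can now move on to identifying that branch.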